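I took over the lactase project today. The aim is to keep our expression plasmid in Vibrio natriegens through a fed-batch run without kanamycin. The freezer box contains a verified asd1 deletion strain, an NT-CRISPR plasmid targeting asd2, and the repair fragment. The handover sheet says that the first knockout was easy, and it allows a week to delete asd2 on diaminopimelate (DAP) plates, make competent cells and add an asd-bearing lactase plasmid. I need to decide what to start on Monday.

I should install the asd-bearing lactase plasmid first and only then delete asd2. The handover follows the E. coli order, but supplying DAP apparently cannot keep V. natriegens going once synthesis stops. I would probably spend the week picking unedited escapers. The easy first knockout is no reassurance, since Asd2 was still doing the job.

I'll use constitutive asd1, which supports growth by itself and encodes the more active enzyme in vitro. I must check that the cassette contains neither the asd2 guide target nor the repair arms, and that its origin and temporary marker can coexist with the editor.

The edit goes on our usual salty medium with selection for both plasmids. Beside it I'll run empty-vector cells on DAP. That control matters because poor import is unproven and the warning comes from just one background. If only complemented cells give deletions, the editing works and feeding is the likely problem.

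Correct clones won't need DAP, so patching would tell me nothing. I'll use PCR from outside the arms and sequencing to confirm both chromosomal losses. Then I'll cure the editor, withdraw antibiotics and follow retention for a full run's generations.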